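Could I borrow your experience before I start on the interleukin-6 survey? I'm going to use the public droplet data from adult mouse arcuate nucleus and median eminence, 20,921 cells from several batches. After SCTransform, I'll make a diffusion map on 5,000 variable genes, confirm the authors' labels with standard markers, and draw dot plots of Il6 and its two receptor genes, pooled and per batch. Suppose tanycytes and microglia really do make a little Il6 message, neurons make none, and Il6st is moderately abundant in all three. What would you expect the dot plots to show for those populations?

I'd start with capture. Droplet methods recover only a small fraction of each cell's messages, so a cell holding a few Il6 transcripts will usually score zero and occasionally one. A moderately abundant message like Il6st will be caught much more often, though still missed in many cells that have it.

Could those scattered Il6 counts just be noise, making neurons look positive too? Sampling loses real molecules, but it doesn't invent them. False counts would have to come mainly from ambient RNA or doublets. Ambient RNA is dominated by abundant transcripts, and Il6 is scarce even in the cells that make it, so very little will reach other droplets. The odd doublet could produce a positive neuron, but hardly enough to give neurons the same detection rate as the source populations. Your per-batch plots will also show whether the pattern recurs, although a batch with few microglia may have no positives by chance.

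So I'd expect small Il6 dots for tanycytes and microglia, with roughly a few percent of cells positive or fewer, and an absent or barely visible dot for neurons. Scaled colour may make those small dots look intense despite low absolute expression. Il6ra will depend on its own abundance, which you haven't specified. Il6st should give clearly larger dots in all three populations, both pooled and in each well-sampled batch.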